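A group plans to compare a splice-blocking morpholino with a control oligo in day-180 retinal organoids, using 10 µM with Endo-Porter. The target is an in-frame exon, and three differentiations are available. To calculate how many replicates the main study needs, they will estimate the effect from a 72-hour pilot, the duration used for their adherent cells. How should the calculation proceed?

The pilot inherits its length from a quicker system, and a response caught partway looks like a small one. Cancer lines can likewise appear resistant to an inhibitor of the enzyme MTAP at six days, yet be highly sensitive at twelve. Here the pilot will understate skipping, inflating the replicate count or prompting a needless rise in dose.

Skipping in mature retinal organoids can grow for weeks. On limited evidence, week four brings about a third after one dose and over half after weekly doses. The group should keep to 10 µM, because toxicity increases from 25 µM, pilot both regimens for four weeks, and calculate replicates from the week-four effect and variance.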